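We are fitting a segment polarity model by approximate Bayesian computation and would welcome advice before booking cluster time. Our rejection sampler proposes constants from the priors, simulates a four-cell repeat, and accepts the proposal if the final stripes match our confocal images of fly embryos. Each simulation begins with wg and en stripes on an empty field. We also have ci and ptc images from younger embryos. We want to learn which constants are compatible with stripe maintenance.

Expression of ci and ptc precedes en, which means the real field is already occupied when your simulations begin. With an empty one, WG can turn en on in the wrong place while the repressor CN is still being made. You may then reject most otherwise acceptable proposals, and your posterior will partly reflect survival of that artificial opening.

Add a calculation between proposal and simulation. Using that proposal's constants, find the single-cell fixed point of ci, CI, CN, ptc and PTC with no EN or HH. Use a root finder from several initial guesses to check for other solutions. A timed warm-up is unreliable because these species can oscillate.

Load the result into the three cells lacking en, and keep those species at zero in the fourth. Seed wg/WG and en/EN at 1 as appropriate, with hh at zero. Recompute for every proposal.

How much acceptance changes depends on your equations and priors, so put one batch through both starts and report both rates. The fixed point only approximates the young embryo, and it also makes the target easier to reach.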